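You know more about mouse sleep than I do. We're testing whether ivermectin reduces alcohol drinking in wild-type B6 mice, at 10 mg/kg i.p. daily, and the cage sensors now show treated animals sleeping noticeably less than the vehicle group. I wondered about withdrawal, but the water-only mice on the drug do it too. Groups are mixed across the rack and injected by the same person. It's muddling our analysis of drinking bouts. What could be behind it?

The likeliest cause is ivermectin itself. Even a single 10 mg/kg i.p. dose can increase wakefulness and reduce both NREM and REM sleep in mice. It also clears slowly, so it may build up with daily dosing. Although P-glycoprotein keeps most of it out of the brain, what gets in can act on GABA-A, glycine, nicotinic and P2X4 receptors. Your water-only mice rule out alcohol withdrawal as the main explanation, leaving three possibilities:

- Most likely, the mice really are awake more through a drug effect. You would see normal moving, grooming and feeding during the lost sleep time, and a lower dose should lessen it.
- Mild neurotoxicity is fooling the sensors. They infer sleep from stillness or regular breathing, so tremor or twitching can be scored as wake. Look for curled-up mice labelled awake. Tremor or unsteadiness means pausing dosing and calling your vet.
- The injections are causing discomfort. Ivermectin can precipitate in watery vehicles and may irritate more than vehicle alone. Look for cloudy solution, hunching and weight loss, and reformulate or dose orally if you find them.

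Start by plotting your existing data by treatment day and hours since injection. A sustained deficit within the first day or two fits a direct drug effect, one growing over days suggests accumulation, and a brief one after each injection suggests discomfort. Then compare a few hours of light-phase video with the sensor calls in three or four mice per group. If that is ambiguous, EEG/EMG in a few animals will settle it.

For the next run, I'd compare vehicle with 1.25, 2.5 and 5 mg/kg, since doses in that range can reduce drinking in B6 mice. A single dose of 5 mg/kg or less appears to spare sleep, but daily dosing may not, so track sleep throughout. Keep the water-only groups, inject at a fixed time, and record a baseline and one to two weeks of washout.

For your current data, analyse light and dark phases separately, and report alcohol preference, bout size and total intake, adding bouts per waking hour if the sensors prove accurate. Avoid simply adjusting for sleep as a covariate, because the drug changes it too, and you could remove part of the real effect.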